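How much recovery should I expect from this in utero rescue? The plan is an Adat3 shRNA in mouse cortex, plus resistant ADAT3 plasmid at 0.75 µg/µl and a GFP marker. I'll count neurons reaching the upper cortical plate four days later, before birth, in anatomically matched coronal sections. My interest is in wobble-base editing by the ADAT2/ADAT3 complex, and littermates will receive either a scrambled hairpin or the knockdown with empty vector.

Best answer: People often worry that delayed neurons will catch up and erase the difference between groups, but your prenatal collection avoids that. The weak spot is that you are boosting only one constituent of an obligate partnership. If a protein cannot stay soluble unaccompanied, its useful concentration is set by how much partner it can find, however much you express. ADAT3 is prone to aggregation when unpaired in vitro, and your neurons probably lack enough ADAT2 to support the extra copies.

So expect little or no recovery. The knockdown should put roughly a fifth fewer neurons in the upper plate, and your rescue group will look similar, which is easily mistaken for an off-target phenotype.

Don't draw that conclusion. Although your shRNA leaves Adat2 alone, the rescue needs an ADAT2 plasmid as well, expressed in the same cells at the same stage. Keep your present groups and add knockdown with ADAT2 only and with both subunits. Your ADAT3 concentration is a sensible starting point, but titrate it with ADAT2 present. It is the two-subunit group that should approach the scrambled control.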